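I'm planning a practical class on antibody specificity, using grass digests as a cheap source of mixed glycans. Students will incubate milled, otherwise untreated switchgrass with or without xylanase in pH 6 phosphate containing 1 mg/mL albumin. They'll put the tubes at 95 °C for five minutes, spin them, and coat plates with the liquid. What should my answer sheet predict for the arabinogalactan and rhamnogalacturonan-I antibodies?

The prediction turns on a temperature step that sits between making the sample and measuring it. Whenever material is heated or frozen out of habit, its sensitive constituents may be lost, and the assay reports only the survivors. Certain virophages, small viruses that depend on giant ones, reportedly stop being infectious when frozen as free particles, for unknown reasons, so a carefully stored stock can be worthless.

Which temperature does harm has to be learned for each system, and in yours it is heat. Untreated grass releases these glycans even without enzyme, but five minutes at 95 °C substantially lowers their soluble signals, probably because they are attached to proteins that precipitate. Expect weakened readings in both sets of tubes. Students could decide that the antibodies are poor, and their equally heated controls wouldn't correct them.

Have them ice the tubes for five minutes instead, spin at 4,000 × g for 15 minutes at 4 °C, and filter cold at 0.2 µm. Snap-freeze aliquots, keep them at −80 °C, and thaw on ice just before coating. Heat one extra set of no-enzyme tubes, and let the answer sheet predict lower signals there than in their unheated partners.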